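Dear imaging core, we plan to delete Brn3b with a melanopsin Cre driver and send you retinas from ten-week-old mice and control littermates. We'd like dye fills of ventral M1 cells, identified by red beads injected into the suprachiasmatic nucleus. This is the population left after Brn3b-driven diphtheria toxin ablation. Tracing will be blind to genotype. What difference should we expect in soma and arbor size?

Dear colleagues,

Your description of these cells rests on an all-or-none outcome several steps removed from transcription. Readouts like that miss real activity whenever a later step falls short. Kidney chips have the same weakness: certain compounds kill cells without raising the injury marker in the outflow, possibly because the marker isn't shed.

Here the flat marker is survival, and the step that falls short is probably the buildup of enough toxin. You could easily predict no difference, and then dismiss a real one as poor filling.

Please expect smaller somas and smaller, less branched arbors. These cells escape ablation while expressing enough Brn3b to be shaped by it, and deletion moves them the same way as the higher-expressing M2 and M4 cells. The mice should also entrain less robustly. Ventral M1 cells tend to express more and change more, so mark each eye's orientation and we'll match regions. Send spare bead-labeled retinas of both genotypes for in situ hybridization and cell counts. The evidence supports direction better than size, so let's trace a pilot batch before fixing animal numbers.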